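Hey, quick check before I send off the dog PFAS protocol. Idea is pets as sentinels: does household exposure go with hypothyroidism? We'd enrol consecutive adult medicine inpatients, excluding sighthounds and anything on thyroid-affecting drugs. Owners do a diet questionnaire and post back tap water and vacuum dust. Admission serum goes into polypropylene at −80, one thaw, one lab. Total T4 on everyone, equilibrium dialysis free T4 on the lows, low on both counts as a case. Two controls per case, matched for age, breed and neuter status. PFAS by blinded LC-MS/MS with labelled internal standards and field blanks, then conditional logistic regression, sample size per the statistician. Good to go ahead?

Starting with the PFAS, I see little room for trouble between dog and instrument. Polypropylene and a single thaw are suitable, labelled standards correct for extraction losses and matrix effects, and field blanks should reveal contamination. Posted water and dust are rougher measures, but serum gives you the internal dose.

The T4 is harder, because it can fall for reasons unrelated to a failing thyroid. You have dealt with sighthounds and drugs. PFAS might displace T4 from its carrier proteins and lower the total, but dialysis free T4 should largely stop those dogs being counted as cases. What remains is that every dog is ill enough to be admitted. Illness suppresses TSH and alters hormone binding and metabolism, commonly lowering total T4. Dialysis free T4 holds up better, but it also falls in severe disease, though reports are mixed on how often it drops along with the total. Since true hypothyroidism is uncommon and rarely needs admission, many dogs low on both could simply be your sickest patients.

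Would that just weaken the association? I don't think I can assume so. Many PFAS circulate bound to albumin, so protein loss through the gut or kidney can carry them away, while dehydration concentrates them. Illness could therefore shift both the exposure value and the case label, hiding a real effect or even making PFAS look protective. Matching on age, breed and neuter status would not remove that. Adding TSH at admission would help only partly, because illness can suppress it and some hypothyroid dogs have normal values anyway.

I am confident this risk is large enough to warrant two changes before you send it. Recruit cases and controls from stable outpatients without significant other illness, taking PFAS and thyroid samples at the same visit. Then require compatible clinical signs and raised TSH alongside low free T4 to define a case, accepting that you will miss some true cases.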